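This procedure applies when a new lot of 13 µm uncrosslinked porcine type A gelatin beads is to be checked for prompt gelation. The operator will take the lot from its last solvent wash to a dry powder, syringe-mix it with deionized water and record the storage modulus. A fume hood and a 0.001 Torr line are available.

1. Air-dry a thin, ventilated layer for 24 hours at 25 °C and about 25% relative humidity, because this leaves the beads quick to wet.
2. Seal without using the vacuum line. Even unheated, high-vacuum drying slows wetting severalfold, delaying gelation and making good lots look weak.
3. Mix 400 mg with 1.6 mL of water, air expelled, for 100 one-second cycles, and measure immediately so that timing is consistent.
4. Soak any vacuum-dried lot for an hour before mixing, so that hydration catches up. Judge it against air-dried beads soaked equally long.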